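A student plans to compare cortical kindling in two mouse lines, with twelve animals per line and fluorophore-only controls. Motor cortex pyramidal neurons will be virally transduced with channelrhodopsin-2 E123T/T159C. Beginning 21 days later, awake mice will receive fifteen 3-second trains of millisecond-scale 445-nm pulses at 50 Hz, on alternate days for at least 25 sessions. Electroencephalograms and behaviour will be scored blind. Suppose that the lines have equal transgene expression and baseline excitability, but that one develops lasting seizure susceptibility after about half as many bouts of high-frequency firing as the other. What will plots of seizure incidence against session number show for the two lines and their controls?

The obvious expectation is two rising, roughly S-shaped curves. Both opsin-expressing lines should begin with few or no seizures, then seize increasingly often as sessions accumulate, with the susceptible line rising earlier. The fluorophore-only controls should stay near zero, because light without the channel does not drive high-frequency firing.

This depends on the light trains actually producing bouts of rapid firing. If the channel closed or recovered too slowly, neurons could miss so many pulses that neither line kindled, hiding the difference. At 50 Hz, pulses arrive every 20 ms. However, E123T/T159C combines a mutation that speeds the channel with one that increases its photocurrent, and it closes with a time constant of roughly 8 to 10 ms. Most of the current therefore decays between pulses, while the large response helps cells reach threshold despite some desensitization.

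Individual pyramidal neurons will probably skip some pulses, especially late in a 3-second train. Kindling does not require every cell to follow every pulse, though. It requires repeated, intense, synchronous activity in the population, which these trains should supply. With equal expression and baseline excitability, the lines should also miss a similar share of pulses, so each session gives them a comparable dose of firing. Imperfect following might shift both curves a little later, but it would not erase or reverse their separation.

The straightforward prediction holds. The susceptible line should reach 50% seizure incidence in about half as many sessions as the other. For illustration, if the slower line reaches that point near session 16, the faster one should reach it near session 8. With twelve mice per line, the curves will be stepped and somewhat noisy, and the gap may narrow late as the slower line catches up. Both control curves should remain flat at or near zero throughout.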